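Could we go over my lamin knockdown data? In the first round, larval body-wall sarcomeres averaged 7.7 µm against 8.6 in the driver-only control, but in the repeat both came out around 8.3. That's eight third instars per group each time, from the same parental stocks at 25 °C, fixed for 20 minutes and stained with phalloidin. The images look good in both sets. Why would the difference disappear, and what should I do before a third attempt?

My best bet is that the first difference came from how the fillets were stretched or contracted at fixation. Either can shift sarcomere length by 10% while leaving beautiful striations, and your control itself moved by 0.3 µm. For now, I'd treat the phenotype as unconfirmed.

These are the causes I'd consider, in order:

- Preparation differed between groups. This is especially likely if you dissected one genotype first, or the buffer or dissector changed. Relax fillets in calcium-free HL3 with about 2 mM EGTA for five minutes, pin consistently and fix while pinned.
- The first knockdown larvae were smaller. Sarcomeres can lengthen with body size even among third instars. This may not hold everywhere, so check by plotting sarcomere length against fibre length within each genotype, remembering that stretch increases both.
- Sampling exaggerated the difference. A couple of contracted larvae, or a different mix of muscles, can move a group of eight. Compare the same muscle and segments, with one mean per animal.
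- Knockdown was weaker in the repeat. The same stocks and temperature make this less likely, but check cross direction, virgin collection and marker scoring.

Before dissecting again, remeasure both image sets blind and plot all 32 larval means, in dissection order if you know it. Where whole fibres are visible, record their length, width and sarcomere number. Shorter, fatter fibres with the usual number in the first knockdown group suggest contraction, while shorter, thinner ones suggest smaller larvae. More sarcomeres in fibres of normal length would suggest a real structural change.

Also stain a few larvae from the cross for the lamin you targeted, using non-muscle nuclei as an internal control. Lamins are long-lived, so substantial protein can survive RNAi. If it does, try 29 °C or add UAS-Dicer-2, treating controls alike.

For round three, use similarly sized wandering larvae from at least three independent, uncrowded crosses, code the genotypes and interleave the dissections. Measure muscle 6 in A3 and A4. Choose a fibre-length window beforehand where the groups overlap, such as 400 to 500 µm, and dissect spares to cover exclusions. Report unmatched results too, in case knockdown itself shortens fibres. About 16 larvae per group gives 80% power for a 0.5 µm difference if the between-animal SD is also 0.5 µm. Include DAPI to check nuclear shape and spacing. If lamin is depleted and the sarcomere lengths still match, accept that there is no large effect on sarcomere length.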